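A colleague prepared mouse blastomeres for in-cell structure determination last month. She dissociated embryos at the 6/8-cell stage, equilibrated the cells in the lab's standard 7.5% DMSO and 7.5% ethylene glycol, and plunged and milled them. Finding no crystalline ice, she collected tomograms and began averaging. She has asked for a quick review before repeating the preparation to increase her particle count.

The preparation should be changed before it is scaled up. Her standard medium is intended for intact embryos about 80 µm across, and isolated blastomeres of about 35 µm need roughly a third as much cryoprotectant. The remainder narrows the contrast between protein and its surroundings, making alignment harder. Her ice check was necessary, but it can detect only underdosing.

She should equilibrate the next cells in KSOM containing 1.75% of each agent for 3 minutes, then move them to 2.33% of each for another 3 minutes before plunging. That final level gives reliable vitrification, whereas 1.75% leaves it incomplete. She should also avoid clusters, which freeze poorly and could make an adequate dose seem too low. Since plungers vary, she should try concentrations around 2.33% and use the lowest that works consistently.

No particular resolution gain can be promised, because the effect of dose has not been separated from those of imaging and milling. She can check the benefit by comparing contrast with her existing tomograms at the same lamella thickness and defocus.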